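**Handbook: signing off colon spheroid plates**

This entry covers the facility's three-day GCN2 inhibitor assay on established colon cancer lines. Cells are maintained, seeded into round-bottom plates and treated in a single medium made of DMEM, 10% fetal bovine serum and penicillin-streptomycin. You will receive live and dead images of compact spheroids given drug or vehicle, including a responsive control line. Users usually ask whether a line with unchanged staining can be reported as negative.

1. Read the recipe. Y-27632 can mask core killing, so negatives obtained with it need retesting with and without it. Ours contains none, so proceed normally.
2. Compare core staining against vehicle. Compact spheroids need no starvation, and glutamine restriction is only exploratory.
3. Check that the control responded, because results vary among labs. If drug activity is doubtful, test for blockade of starvation-induced ATF4.
4. Note TP53 status, since killing appears to require its function.
5. Report unchanged staining as no killing under these conditions. No washout experiment is needed.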